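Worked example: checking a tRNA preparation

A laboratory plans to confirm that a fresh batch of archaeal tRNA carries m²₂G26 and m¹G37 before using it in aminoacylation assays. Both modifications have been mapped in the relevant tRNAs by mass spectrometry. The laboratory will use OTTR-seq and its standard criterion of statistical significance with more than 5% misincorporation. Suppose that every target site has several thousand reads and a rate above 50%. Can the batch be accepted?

The choice of cutoff matters most when a weak signal is the only evidence for a modification. In OTTR-seq of archaeal tRNA, G and C positions with no known modification have higher mismatch rates than A and U. They commonly cross 5% and reach significance even against a background for their own base. A search for new sites therefore calls for a check of each base's background. One serviceable rule for such searches demands more than 10% at G or C and more than 5% at A or U, with weaker significant sites held as candidates.

The targets here are guanosines, but their rates are more than ten times the standard cutoff and five times the stricter one. Their positions and chemical identities also rest on an independent method. Either cutoff gives the same answer, so the ordinary procedure is sufficient.

1. Align the reads and retain those from mature tRNAs.
2. Locate positions 26 and 37 by standard tRNA numbering in the tRNAs known to carry each modification, and verify that the reference base is G.
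3. Confirm good coverage at each target, and divide the mismatched reads by all reads covering that position.
4. Apply the laboratory's usual significance test, requiring an adjusted p-value below 0.05 and a rate above 5%. A rate over 50% among thousands of reads passes easily.
5. Record the rate and coverage for each site, citing the mass spectrometry mapping for the identity of the modification.

Both m²₂G and m¹G carry methyl groups on the base-pairing face of guanine, and strong misincorporation is the expected result of copying them. The laboratory would thus be seeing a large signal of the expected kind at exactly the expected places. Additional control libraries or separate cutoffs would not alter that conclusion. It should keep its uniform 5% criterion, record both modifications as confirmed, and release the batch for the assays.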